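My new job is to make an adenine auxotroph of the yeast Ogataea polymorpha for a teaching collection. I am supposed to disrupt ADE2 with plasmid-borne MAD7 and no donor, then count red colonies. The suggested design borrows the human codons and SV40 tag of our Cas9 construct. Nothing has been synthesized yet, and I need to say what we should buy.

I shouldn't stake everything on that design. In Komagataella phaffii, human-codon MAD7 barely edits with the SV40 nuclear localization signal and generally does far better with that host's Set7 signal. Even then, the particular codon optimization shifts editing severalfold. Those preferences may not carry over to Ogataea, so I will test sequence and signal together. I'll order two fixed coding sequences, including one validated with Set7, each with either Set7 or SV40. Using one guide, I'll compare transformant yields and red fractions, sequence several red colonies, and keep the best pair unchanged.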